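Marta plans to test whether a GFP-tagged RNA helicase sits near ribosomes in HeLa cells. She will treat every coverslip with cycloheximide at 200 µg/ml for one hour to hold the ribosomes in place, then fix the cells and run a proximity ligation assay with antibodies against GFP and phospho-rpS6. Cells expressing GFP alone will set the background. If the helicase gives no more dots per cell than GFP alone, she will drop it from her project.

Marta should change the pretreatment, because it could erase the signal she wants. In HeLa cells, that regimen sharply lowers the dots between phospho-rpS6 and an overexpressed, GFP-tagged protein that does associate with polysomes. This is established for only one protein, but if her helicase behaves similarly, she could discard a real ribosome partner. Her GFP control measures background and cannot reveal such a loss.

She needs drug-free coverslips of both the fusion and GFP alone. If she wants to stabilize ribosomes, she should use cycloheximide at 100 µg/ml for 15 minutes, which preserves the signal in the known case, and compare dots per cell with the drug-free count. Emetine is a poor substitute because it also reduces the signal.

Should any treatment lower her counts, she cannot call that release until she has measured the helicase and phospho-rpS6 and checked the helicase's position on a sucrose gradient.

She should keep the brief treatment if it matches the drug-free cells, and otherwise judge the helicase without any inhibitor.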